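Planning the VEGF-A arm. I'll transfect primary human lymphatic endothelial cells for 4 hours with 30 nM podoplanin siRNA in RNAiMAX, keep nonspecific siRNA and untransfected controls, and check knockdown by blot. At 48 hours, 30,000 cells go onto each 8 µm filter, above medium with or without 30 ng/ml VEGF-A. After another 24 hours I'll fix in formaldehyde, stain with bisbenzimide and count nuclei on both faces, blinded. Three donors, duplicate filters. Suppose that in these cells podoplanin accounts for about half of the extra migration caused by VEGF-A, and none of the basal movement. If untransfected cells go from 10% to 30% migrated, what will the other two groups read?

VEGF-A adds 20 percentage points in untransfected cells. Removing podoplanin's half leaves 10 points above an unchanged baseline.

For that prediction to fail despite a good blot and normal controls, something would have to affect the podoplanin siRNA group alone. One candidate is loss of surface VEGFR-2. General lipid or RNA stress would also appear with the nonspecific siRNA, so the hidden cause would have to be sequence-specific. It would also need to remove enough receptor to blunt a near-saturating VEGF-A dose. That is possible at 30 nM, but nothing here suggests it. A second siRNA sequence would test it before any mechanistic claim.

Knockdown could also fade after the blot. However, migration runs from 48 to 72 hours, when silencing in slowly dividing primary cells normally holds. Incomplete depletion is more plausible, but modest in effect: assuming proportionality, 80% knockdown would give 22% migration instead of 20%.

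The nonspecific siRNA group should therefore read about 10% without VEGF-A and 30% with it. The podoplanin siRNA group should read about 10% and 20%, with residual protein perhaps adding a few points to the stimulated value.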